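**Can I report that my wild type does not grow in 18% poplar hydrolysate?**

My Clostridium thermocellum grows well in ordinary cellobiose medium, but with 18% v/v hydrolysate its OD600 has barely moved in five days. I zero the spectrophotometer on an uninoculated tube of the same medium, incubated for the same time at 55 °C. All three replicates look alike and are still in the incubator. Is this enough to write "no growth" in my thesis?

**Accepted answer:** It is not enough yet. This organism, whether wild type or tolerant, can make poplar hydrolysate paler than your incubated blank, sometimes producing negative OD600. Lost color can mask a small gain in cells.

Start fresh tubes. From inoculation onward, measure each sample against water, then centrifuge and promptly measure its supernatant the same way. Plot whole-sample OD minus supernatant OD, and look for a rise exceeding replicate variation. The evidence for fading is only qualitative, so verify with cell counts. If both stay flat, report no growth over the days observed.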